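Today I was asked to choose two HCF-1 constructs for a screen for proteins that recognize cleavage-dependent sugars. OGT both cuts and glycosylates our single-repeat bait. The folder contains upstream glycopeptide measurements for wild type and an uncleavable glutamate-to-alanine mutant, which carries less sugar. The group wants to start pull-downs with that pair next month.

I will recommend testing a docking mutant before screening, with repeat threonines 17, 19, 21 and 22 changed to alanine and the glutamate retained. A repeat deletion will provide confirmation. Replacing the glutamate tightens OGT binding and probably traps the enzyme, so our screen could end up chasing a mutation artifact. Trapping in cells is unproven, so I want replicated glycoform measurements. If both new constructs stay uncut yet match wild type, these sugars do not depend on cleavage, and the screen needs a different premise.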